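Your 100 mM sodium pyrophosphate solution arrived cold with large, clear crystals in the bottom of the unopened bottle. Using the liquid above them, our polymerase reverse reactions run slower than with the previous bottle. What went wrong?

Most likely sodium pyrophosphate crystallized in the cold during shipping, leaving the liquid below 100 mM, so your reactions received less than intended. This concentration is close to the solubility limit near freezing. I'm sorry for the trouble, but the bottle should be recoverable.

1. Warm the whole bottle to about 37 °C and swirl until every crystal dissolves, which may take 30 minutes or more. Avoid boiling or autoclaving, which promotes hydrolysis.
2. Cool it to room temperature and mix well. If you have already used a substantial share of the liquid, the remainder will now be somewhat above 100 mM, so have it assayed or replaced before measuring kinetic constants.
3. Repeat a reaction alongside the previous bottle, if any remains, using the same enzyme dilution and a subsaturating PPi concentration. Matching rates would confirm the explanation.
4. Store it in aliquots, and make sure each is fully dissolved before pipetting.

If it is still slow, compare the pH of the final reaction mixtures, since pyrophosphate stocks can be alkaline enough to shift a weak buffer. Also look for cloudiness after adding magnesium, and add it last if you see any. Should the crystals persist or the rates still differ, send us the lot number and a photo so we can look into a replacement.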